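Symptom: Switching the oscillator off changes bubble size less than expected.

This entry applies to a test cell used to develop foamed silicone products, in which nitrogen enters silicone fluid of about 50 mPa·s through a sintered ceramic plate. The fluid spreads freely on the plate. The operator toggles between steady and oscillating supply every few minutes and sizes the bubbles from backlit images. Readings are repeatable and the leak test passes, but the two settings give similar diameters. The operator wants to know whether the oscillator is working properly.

Likely cause: The steady readings may have been lowered by the preceding oscillation. Reverse pulses are thought to suck liquid into the plate and narrow its pores. In viscous fluids that wet the plate, steady bubbles can then be around 25–45% smaller, enough to hide half or more of the true gap. This can persist for half an hour, or perhaps until the plate is dried, so repeatable readings are no proof of recovery.

Remedy: Collect the entire steady reference before any pulse reaches the plate.

1. Empty the cell, then clean and dry it and the plate. Isolate the cell whenever you adjust the oscillator.
2. Refill, and set the focus and lighting using steady nitrogen.
3. When diameters stop changing, take all reference images. Space them over about as long as the oscillating measurements will take, so that you can see any drift. Call the number-mean diameter S.
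4. Engage the oscillator, restore the same mean outlet flow, allow size to settle and take all its images. Call this mean O.
5. Report 1 − O/S as the reduction, provided S − O is clearly larger than the drift projected from step 3.

Confirmation: Go back to steady supply and take timed images for well beyond thirty minutes. Their mean, P, gives the lingering reduction, 1 − P/S. Their histogram will often resemble a mixture of the other two. Keep these images out of both the reference and any drift correction. A waiting period is acceptable only if mean and histogram both return to within the reference scatter.

For an independent repeat, drain, clean and dry again, and verify that S returns. Images from a single fill count as one run.

Limits: The evidence for this behavior is narrow and comes from ionic liquids in sealed equipment, which may exaggerate it. Viscosity alone will not predict it in silicone. Run another fill on steady gas throughout to see what time alone does.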